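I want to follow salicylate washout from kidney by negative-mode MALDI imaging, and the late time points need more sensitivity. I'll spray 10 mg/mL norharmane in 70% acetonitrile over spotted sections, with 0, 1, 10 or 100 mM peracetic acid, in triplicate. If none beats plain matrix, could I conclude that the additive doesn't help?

Your conclusion would cover everything between settings that lie tenfold apart. When a treatment helps a process in moderation and disrupts it in excess, its whole benefit can fit inside such a gap. Loading doxorubicin into surfactant vesicles shows the cost of excess: heating lowers entrapment, probably by draining the gradient that draws the drug in.

Your oxidant can be overdone too, and you would be rejecting a useful additive. In this matrix, 1 mM does little and 10 mM is already worse than none, yet 5 mM roughly doubles salicylate signal, probably in part through finer crystals.

Compare 0, 2, 3.5, 5 and 7 mM over equal dried salicylate droplets on untreated kidney. Inspect the coating under polarized light, and choose a concentration with small, even crystals and a gain at m/z 137.02 beyond replicate scatter.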